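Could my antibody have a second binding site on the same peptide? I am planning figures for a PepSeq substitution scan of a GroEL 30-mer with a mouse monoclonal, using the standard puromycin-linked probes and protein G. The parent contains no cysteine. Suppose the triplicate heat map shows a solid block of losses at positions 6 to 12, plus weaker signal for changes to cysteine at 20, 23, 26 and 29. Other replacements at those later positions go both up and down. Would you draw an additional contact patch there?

I would not. Those four losses share the residue you introduced, whereas a critical position should be sensitive to many different replacements. In this type of scan, a lone added cysteine can reduce enrichment regardless of its location. You should not count on it boosting signal through dimerisation either. The mixed rises and falls from other flanking replacements are also familiar and do not establish a patch.

Pick about five positions well away from the main block. Plot the cysteine, serine and alanine triplicates beside wild type. If cysteine sits consistently lower, show it separately and omit it when assigning contacts. Then keep only positions where most chemically varied changes abolish binding.

Nobody has pinned down the cause. If you need the missing signal, reducing and thiol-capping the probes is the first thing to try, with the reagents removed before antibody is added and untreated probes run alongside. Recovery would point to thiol chemistry.

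For your figure, mark the supported positions within 6 to 12 and draw no second patch.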